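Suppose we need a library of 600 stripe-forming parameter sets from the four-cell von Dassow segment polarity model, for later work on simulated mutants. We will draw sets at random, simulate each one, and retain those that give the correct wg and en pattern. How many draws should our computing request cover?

A hasty budget, based on seeding the stripes and zeroing everything else, would request about six times too many draws.

A success requires both capable parameters and a start that leads to the pattern. Let f be the capable fraction and r the share of those that pattern from our start. Then N draws yield about Nfr successes, so N = 600/(fr). The equations and ranges fix f, but we influence r, which is low when ci and ptc products begin at zero.

Embryos express those genes before en. Removing EN and HH from the equations leaves a closed subsystem of ci, CI, CN, ptc and PTC. Set its five derivatives to zero and solve anew for each draw. Assign the solution outside the en stripe, wg cells included, and zeros within it. Seed wg at 1, with en and EN at 1 immediately posterior, equilibrate both WG pools, and zero the remainder.

This multiplies r by roughly six. Estimate the success fraction p from a pilot initialized this way, and request about 600/p draws.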